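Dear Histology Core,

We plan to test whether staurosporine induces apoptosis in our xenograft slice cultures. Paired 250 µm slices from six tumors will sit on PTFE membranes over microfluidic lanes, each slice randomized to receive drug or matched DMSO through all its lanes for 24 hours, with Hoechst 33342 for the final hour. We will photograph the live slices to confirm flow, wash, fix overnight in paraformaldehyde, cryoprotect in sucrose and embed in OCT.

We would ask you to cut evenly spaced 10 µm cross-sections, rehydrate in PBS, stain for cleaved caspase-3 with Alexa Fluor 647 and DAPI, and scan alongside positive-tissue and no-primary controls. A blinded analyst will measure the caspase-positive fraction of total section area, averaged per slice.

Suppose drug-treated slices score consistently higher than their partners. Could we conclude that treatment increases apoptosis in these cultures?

For treated slices to score consistently higher without extra apoptosis, something would have to follow the drug into the measurement while leaving the staining controls untouched. Fluorescence carried over from culture is one candidate. However, Hoechst and staurosporine itself are excited in the ultraviolet and should contribute essentially nothing to the Alexa Fluor 647 channel. Hoechst does overlap with DAPI, which would matter if it were needed to locate exposed regions in the sections. Here it only confirms flow in live slices, before DAPI is added, and every lane beneath a slice carries the same treatment.

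Uneven delivery is another possibility. Drug enters from below, so apoptosis may concentrate near the membrane and above the lanes. Sections cut parallel to the membrane could then compare different depths, but evenly spaced cross-sections sample the full thickness. Poorly exposed tissue would dilute a real effect rather than create one. Slicing injury, hypoxia and DMSO may also activate caspase-3, but randomized partners from the same tumor share those stresses.

The area measurement deserves the closest look, because staurosporine shrinks cells and dying tissue can detach during washing. Losing apoptotic cells would tend to reduce the difference. Shrinkage could inflate the fraction if unstained tissue contracted preferentially, but doubling the score that way would require roughly halving the section area, which should be obvious in the scans. Dead tissue can also bind primary antibody nonspecifically, something a no-primary control cannot reveal. That is a much less likely explanation than true caspase cleavage, given how directly staurosporine engages the mitochondrial apoptotic pathway.

The risk of a misleading positive appears low, and the work should go ahead as planned. Consistently higher scores would support, with good confidence, the conclusion that treatment increases apoptosis in these cultures. That claim does not depend on distinguishing tumor cells from host stroma or counting every cell that died over the 24 hours, so it fits what the assay measures.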